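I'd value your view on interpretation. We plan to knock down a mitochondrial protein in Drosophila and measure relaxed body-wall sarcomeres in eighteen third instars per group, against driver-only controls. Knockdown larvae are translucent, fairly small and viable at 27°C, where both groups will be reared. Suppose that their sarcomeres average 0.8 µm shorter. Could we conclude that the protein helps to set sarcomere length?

Your manipulation alters the whole animal as well as the structure being measured. When a general characteristic carries a measurement along with it, a group can stand out for that reason alone. Genome researchers meet this when sites that release more DNA, probably through easier fragmentation, seem to bind more protein.

For you, the characteristic is size, since sarcomeres can lengthen throughout the third instar. They normally measure about 8.5 µm, so a 10% size deficit could account for 0.85 µm under proportional scaling. That is pessimistic, because growing fibres also add sarcomeres, but you could be attributing a growth effect to length regulation.

Other labs have had mixed results, so estimate the slope of sarcomere length against fibre length in your own groups. Multiply it by their difference in mean fibre length to gauge the bias. Then compare consistently pinned VL3 fibres inside a preselected window, for example 400–500 µm. A gap that vanishes may be size alone. If it persists, confirm that neither group carries Tubby, which shortens sarcomeres, and compare crawling, since reduced contraction can lengthen them.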